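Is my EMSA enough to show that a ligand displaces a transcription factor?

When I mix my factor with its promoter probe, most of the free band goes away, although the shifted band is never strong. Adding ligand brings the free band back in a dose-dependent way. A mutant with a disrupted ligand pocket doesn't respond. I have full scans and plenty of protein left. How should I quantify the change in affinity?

Most people calculate bound DNA as input minus free probe, but that lumps soluble complex together with precipitate. A ligand that prevents nonspecific precipitation then appears to weaken binding, even if affinity hardly moves. Your mutant would be unresponsive either way, because both effects depend on the pocket.

Go back to the scans and measure free probe, discrete complex, wells and smear separately. Normalize to the probe-only lane and treat any shortfall as missing material. Does the complex lose what the free band gains? If so, with clear wells, conserved signal and specific binding, the usual calculation is fine. If the gain comes from wells or missing material, suspect solubilization.

At the bench, check whether unrelated DNA disappears too, and whether centrifugation removes less signal when ligand is present. Then measure Kd in cleared solution, for example by thermophoresis, with no ligand, saturating ligand and a nonbinding analogue. Heavy pelleting invalidates your concentrations, so reduce protein or change the buffer first. Claim displacement only when the fold increase in Kd clearly exceeds replicate variation and the analogue's effect.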